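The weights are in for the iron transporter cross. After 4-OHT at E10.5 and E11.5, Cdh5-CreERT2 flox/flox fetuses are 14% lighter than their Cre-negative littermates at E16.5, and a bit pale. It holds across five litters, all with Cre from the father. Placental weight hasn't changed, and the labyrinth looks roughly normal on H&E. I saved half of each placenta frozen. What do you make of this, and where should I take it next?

This looks like fetal anaemia, plausibly from reduced placental iron transfer. The block needn't be endothelial, as this driver can also recombine in syncytiotrophoblast layer I, which takes up maternal iron, even with paternal Cre. CreERT2 toxicity or deletion in blood progenitors could look similar too.

- Run identically dosed Cre-positive fetuses without floxed alleles, since Cre-negative littermates don't control for toxicity.
- Section your frozen halves first and stain for the transporter with MCT1 (layer I) and CD34 (endothelium), using confocal to see whether trophoblast has lost it.
- Measure non-haem iron, ferritin and transferrin receptor in the remainder. Retained iron would support a transfer block, though normal levels wouldn't exclude one.
- From the next litters, collect haemoglobin, blood smears and fetal liver iron. Hypochromic cells with low liver iron suggest poor supply, while anaemia despite normal iron points to erythropoiesis.
- Check deletion in sorted placental endothelium and liver erythroblasts. If blood is hit, dose at E12.5 and E13.5 instead.

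If supply looks responsible, give the dam labelled iron to measure transfer directly.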